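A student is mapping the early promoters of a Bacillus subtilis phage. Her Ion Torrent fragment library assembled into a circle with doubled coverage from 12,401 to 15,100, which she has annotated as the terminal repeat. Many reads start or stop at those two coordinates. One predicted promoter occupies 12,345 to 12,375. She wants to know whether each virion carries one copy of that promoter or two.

The count depends on where the repeat really begins, so consider how the reads arise.

Each virion carries the repeat twice. Assembly merges the copies, doubling coverage. Fragmentation scatters internal breaks, whereas natural ends recur in every molecule and produce stacks of read edges.

Now suppose the outermost d bases are missing from the library. That stretch is represented only by the other copy, so it looks single. The stack and the coverage step both move inward by d and still agree. Therefore:

True length = apparent length + left loss + right loss.

Limited evidence suggests that Ion Torrent libraries can miss roughly 75 bp at one end while getting the other right. Her promoter lies only 26–56 bp outside, so its copy number is unresolved, and 2,700 bp is a likely minimum repeat length.

She should Sanger-sequence virion DNA with outward-facing primers 150–250 bp inside each boundary. Each terminus is the base before an untemplated A, where the signal roughly halves. If those termini enclose the promoter, there are two copies.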